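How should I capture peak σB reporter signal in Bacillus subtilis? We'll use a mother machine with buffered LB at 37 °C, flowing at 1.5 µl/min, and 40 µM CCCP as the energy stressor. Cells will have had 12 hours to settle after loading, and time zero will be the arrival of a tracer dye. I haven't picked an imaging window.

Best answer: Tubing delay worries most people, but your dye accounts for it. Choosing a window does invite another mistake, which is quitting before a sluggish response shows itself. Certain heme-binding proteins look like nonbinders when scanned early, because their absorbance peak takes hours to emerge.

That requires a response slower than the schedule allows. Mycophenolic acid supplies one: at 60 µg/ml it takes about 190 minutes to reach half-maximum and stays high, so it is scored on a plateau hours later. Your stressor is the fast one, half-maximal in about 20 minutes under these conditions, and transient.

Use the ordinary early window. Record a baseline, image every 10 minutes from arrival until the signal falls, and take the baseline-subtracted peak.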